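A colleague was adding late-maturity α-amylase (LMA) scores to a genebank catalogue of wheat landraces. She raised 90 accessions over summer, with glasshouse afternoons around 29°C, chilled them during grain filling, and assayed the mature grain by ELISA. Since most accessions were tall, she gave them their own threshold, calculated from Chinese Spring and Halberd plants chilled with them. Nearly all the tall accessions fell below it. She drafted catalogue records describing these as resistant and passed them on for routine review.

These records should wait, because the threshold may be too generous. Chinese Spring and Halberd earned their reputations without a shock. Their resistance comes from LMA-1 alleles on chromosome 7B and can give way when warm growth is followed by chilling. Susceptible landraces then pass against an inflated reference, and a separate tall threshold concentrates that error in most of this collection. The effect has not been consistent across laboratories, so the repeat should also test for it here.

The essential change is to choose at least two negatives known to remain low after shock, such as Hartog and Janz. Select them from phenotype records or a pilot, as neither markers nor transcript levels will reveal suitable lines.

Grow those negatives, the tall standards, and susceptible tall and semi-dwarf checks in replicate, both with and without a shock. Handle the shocked set exactly like the accessions. Maxima of 25–30°C are acceptable, with chilling from about 28 days after anthesis in summer or 30 in winter. Log the temperature drop.

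Chinese Spring and Halberd now contribute nothing to the threshold. Unshocked, they show the assay baseline, and any rise after shock shows how severe the induction was.

Accept a run only if Hartog and Janz stay close to their unshocked readings while shocked susceptible checks stand clearly above them. Otherwise, repeat it. For each accepted run, take the log optical densities of the shocked negatives and set the threshold at their mean plus three standard deviations, validating this convention locally. Semi-dwarf negatives can be demanding, so retest tall accessions just over the line.

Finally, a summer shock can change the order of entries as well as their readings. Any accession failing only in summer should be regrown unshocked, at 22–23°C by day and 15°C by night, before the catalogue calls it susceptible.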